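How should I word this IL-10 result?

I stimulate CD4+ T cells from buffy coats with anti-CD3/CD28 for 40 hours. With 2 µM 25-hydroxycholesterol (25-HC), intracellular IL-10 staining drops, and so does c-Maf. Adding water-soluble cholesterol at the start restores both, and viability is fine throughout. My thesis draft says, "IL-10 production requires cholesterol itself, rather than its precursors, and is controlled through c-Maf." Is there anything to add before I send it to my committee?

Hold that sentence until you have measured SREBP-2 targets in the rescued cells. You are assuming that synthesis remains shut down when both compounds are present. Surprisingly, soluble cholesterol can restore those transcripts in activated T cells, so the precursors may have returned along with your IL-10.

The essential experiment has four arms per donor: vehicle, 25-HC, cholesterol only, and 25-HC plus cholesterol. Do qPCR for LDLR, HMGCS1, FDFT1 and DHCR7 in each. Work out ΔCt as target Ct minus reference Ct, convert to 2^(−ΔCt), and divide by that donor's vehicle result. Use your own formulation and time point, because the mechanism is unknown and may not carry across protocols.

Are the genes still suppressed in the fourth arm? Then cholesterol is probably getting around the block. If they have come back, your rescue could reflect supplied cholesterol, resumed synthesis or neutralised 25-HC, and it cannot tell you which.

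Three follow-ups will help:

1. Inhibit the pathway another way, using a range of atorvastatin doses around 5 µM, each with or without 250 µM mevalonate. Suppression that mevalonate reverses argues that pathway activity is needed. Don't count on mevalonate overcoming 25-HC, since enzymes below mevalonate are repressed too.
2. Probe the branches. See whether prenyltransferase inhibitors reproduce the statin effect, and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol relieves it.
3. Assay cellular cholesterol, including after 25-HC. IL-10 may fall without a detectable drop in the total, though evidence on that is thin and totals miss individual membrane pools.

If the transcripts recover, try: "Cholesterol counteracted 25-HC, and IL-10 tracked expression of the cholesterol biosynthesis pathway." Call c-Maf a candidate mediator, as moving in parallel does not establish causation. Leave room for a contribution from external lipids, and present dependence on flux as a hypothesis, since measuring synthesis rates takes isotope tracing.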